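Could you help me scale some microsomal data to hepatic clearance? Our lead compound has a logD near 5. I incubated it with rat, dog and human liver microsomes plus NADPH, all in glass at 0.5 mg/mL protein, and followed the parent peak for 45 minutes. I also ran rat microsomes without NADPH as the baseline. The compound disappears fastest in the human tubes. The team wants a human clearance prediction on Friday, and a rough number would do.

These data cannot support even a rough human clearance. A compound this greasy can disappear without being metabolized, and that loss can vary by tens of percentage points between preparations despite identical glassware and protein. Your rat baseline could be generating all of the apparent human turnover. For Friday, give percent parent recovered and say that human metabolism is undetermined.

How often preparations differ this much is poorly known, so test yours directly:

1. Run each species in replicate with and without NADPH, alongside a microsome-free blank.
2. Sample from time zero, extract identically, and compare recovery with the amount added.
3. For each species, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call it unresolved if it lies within the scatter.
4. Where background or scatter rivals depletion, measure background-corrected metabolites against authentic standards during their early linear rise. Treat that rate as a lower bound.

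Scale to clearance once you have a resolved human rate, and report the measured drug concentration beside the nominal one.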